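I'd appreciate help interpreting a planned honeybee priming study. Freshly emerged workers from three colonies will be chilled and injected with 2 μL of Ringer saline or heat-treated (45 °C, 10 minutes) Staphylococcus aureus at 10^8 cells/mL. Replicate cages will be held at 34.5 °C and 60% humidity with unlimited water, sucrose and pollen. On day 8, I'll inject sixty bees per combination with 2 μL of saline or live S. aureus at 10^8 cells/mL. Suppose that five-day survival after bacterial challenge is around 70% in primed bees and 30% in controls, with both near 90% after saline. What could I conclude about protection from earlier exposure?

I first wonder what the heating achieves. S. aureus can grow at around 45 °C, so ten minutes there should kill almost none. Each priming injection therefore delivers roughly 200,000 live cells, essentially the challenge dose, into a bee kept near the bacterium's preferred temperature.

That makes me worry about selection before day 8. This dose kills 70% of your controls within five days. If newly emerged workers are similarly susceptible, 100 primed bees would dwindle to roughly 30, against about 90 after saline. You would then compare the hardiest third with a nearly unselected group. If just 21 of those 30 survived again through pre-existing resistance, I would get your 70% with no induced protection at all. Survival of 90% after the second, saline injection doesn't exclude this, because the susceptible bees would already be dead.

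I would also expect some survivors to remain infected, so any real protection could reflect ongoing immune activation.

I could conclude only that survivors of a live infection withstand rechallenge better, which does not show that exposure protected them. I would use a properly killed preparation, such as an autoclaved one, confirm no growth by plating, and record deaths from the first injection onward.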